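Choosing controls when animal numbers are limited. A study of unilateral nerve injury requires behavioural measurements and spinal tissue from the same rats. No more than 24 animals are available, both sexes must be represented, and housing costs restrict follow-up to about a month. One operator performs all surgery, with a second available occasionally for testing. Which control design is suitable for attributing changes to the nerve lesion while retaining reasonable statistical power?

Use 12 nerve-injured and 12 sham-operated rats, with six of each sex per group. Shams receiving identical exposure isolate the lesion's effect. A naive group is worth the lost power only if the effect of surgery itself matters, and the contralateral side is a secondary comparison because changes can be bilateral.

Randomise within sex and surgery day. Take two baselines, test on days 7, 14 and 21, then collect ipsilateral and contralateral dorsal horn separately. Have the second person code the animals so the surgeon can do all testing blind.

Analyse the sexes together, with sex as a factor and rat as the experimental unit. This gives about 80% power for a difference of 1.2 standard deviations, although sex differences will remain exploratory.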